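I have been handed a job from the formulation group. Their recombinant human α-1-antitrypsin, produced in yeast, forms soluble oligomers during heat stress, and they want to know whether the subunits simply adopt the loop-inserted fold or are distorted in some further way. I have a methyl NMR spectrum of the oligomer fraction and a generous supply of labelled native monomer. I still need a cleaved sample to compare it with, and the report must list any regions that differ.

My first instinct is Glu-C, for its yield. But it cuts at P5–P4, and an inserted strand lacking four residues would displace methyls near the foot of sheet A by up to roughly 0.3 ppm. I would be listing those as heat damage. I need the P1–P1′ cut, so I will use chymotrypsin at 1:1.5 by moles, with antitrypsin in excess, overnight at 37 °C. After adding inhibitors, I will recover the free cleaved monomer by anion exchange. Much will be lost as covalent complex, so I will start large.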